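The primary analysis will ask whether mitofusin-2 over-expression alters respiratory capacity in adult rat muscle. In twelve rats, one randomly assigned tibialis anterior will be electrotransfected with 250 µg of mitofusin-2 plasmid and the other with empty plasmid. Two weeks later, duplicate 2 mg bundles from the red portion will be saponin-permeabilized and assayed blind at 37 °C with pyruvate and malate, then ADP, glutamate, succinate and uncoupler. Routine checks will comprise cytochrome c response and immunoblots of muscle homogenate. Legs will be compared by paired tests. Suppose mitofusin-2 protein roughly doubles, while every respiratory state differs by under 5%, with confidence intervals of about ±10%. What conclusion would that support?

Permeabilized-bundle respirometry was developed for muscle in which a few milligrams can stand for the surrounding tissue. That works for training, disease or a germline transgene, where the treatment reaches essentially every fibre. It relies on the sampled fibres having received the intervention.

Electrotransfected muscle does not guarantee that. Expression is typically mosaic and clustered according to where the injected plasmid and electric field overlapped. A 2 mg bundle holds very roughly one or two hundred neighbouring fibres, and one from the deep red portion could contain many transfected fibres or almost none. Your homogenate blot averages over this variation, so a doubling could mean twice the protein everywhere or about five times as much in a quarter of the fibres.

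That dilution is large enough to matter. If a quarter of the assayed fibres were transfected and their respiration changed by 30%, the bundles would shift by only about 7.5%, which your intervals could easily accommodate. Sampling twelve rats averages out chance patchiness, but it does not remove dilution or a consistent shortfall in the red portion. You would need most of the sampled fibres to be expressing for the confidence interval to apply to the transfected fibres themselves, and neither routine check establishes that.

The result would support the conclusion that this transfection procedure does not change average red-muscle respiratory capacity by more than roughly 10–15%. It would not yet show that mitofusin-2 over-expression has no effect in the fibres that carry it. Recover each bundle after respirometry, blot it for mitofusin-2, and compare confirmed over-expressing bundles with the control leg. Staining sections from the same region would give you the transfected fraction. If well-transfected bundles still respire normally, you can conclude that this degree of over-expression has no substantial effect on capacity.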